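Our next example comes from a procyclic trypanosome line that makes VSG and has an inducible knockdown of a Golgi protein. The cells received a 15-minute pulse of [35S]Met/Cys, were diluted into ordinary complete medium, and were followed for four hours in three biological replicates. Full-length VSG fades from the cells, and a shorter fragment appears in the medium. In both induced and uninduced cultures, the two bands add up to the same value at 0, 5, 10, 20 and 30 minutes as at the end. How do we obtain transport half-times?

These two bands arise because VSG labeled during the pulse travels to the surface, where it is cut and released. Signal moves from one band to the other, and their sum tells us whether any new label is entering the protein.

That matters because certain procyclic RNAi lines go on incorporating label for as long as half an hour after dilution. Their total climbs, early loss is concealed, and we need cycloheximide in the chase to get a trustworthy starting point. But look at our total. It is level throughout that very window, in both cultures. Dilution ended this pulse, and a translation inhibitor would only introduce a possible disturbance to trafficking.

So we analyze the data as they stand. Divide each full-length signal by its value at zero, fit F(t) = exp(−kt), and calculate ln(2)/k for each condition, with a confidence interval from the replicates. Remember that you are timing the whole journey through to cleavage, and that an estimate longer than our four-hour chase will be imprecise.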